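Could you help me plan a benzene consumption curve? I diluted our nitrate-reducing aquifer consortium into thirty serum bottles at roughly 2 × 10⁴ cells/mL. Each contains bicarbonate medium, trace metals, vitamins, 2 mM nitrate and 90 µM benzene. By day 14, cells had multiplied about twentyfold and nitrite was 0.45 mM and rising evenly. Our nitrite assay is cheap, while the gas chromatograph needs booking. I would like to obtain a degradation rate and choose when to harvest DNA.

Book the chromatograph, because your bottles have probably consumed little or no benzene so far. In a heavily diluted consortium, organisms that cannot degrade benzene can multiply first and make several tenths of a millimolar nitrite, apparently from vitamins and other additives. Dividing your nitrite by 10 to 15 would claim that a third to half of the benzene is gone when all of it may remain.

1. Describe the present data as nitrate-reducing activity, and hold off on a rate.

2. Measure benzene repeatedly in many bottles. Set up uninoculated controls for physical losses, along with benzene-free and vitamin-free controls.

3. Assay nitrate and nitrite in those same bottles. Plot nitrite against nitrate consumed, then benzene against nitrite. Look for where nitrite drops below the one-for-one slope, and confirm that benzene starts falling there. Take your rate from the measured benzene decline.

4. Choose DNA harvests by the fraction of benzene degraded. Replicates can differ by weeks, so a shared date may mix finished bottles with inactive ones.

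5. Follow candidate degraders, such as Peptococcaceae, by multiplying their copy-number-corrected 16S fractions by total cell counts. A high total alone does not show degradation.

6. Check the electron balance. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Subtract the benzene-free value and compare the remainder with 30 electrons per benzene lost, allowing for biomass.

Simply subtracting background nitrite will not rescue the cheap assay. Accumulation tends to slow once benzene is being used, so the theoretical yield can then understate consumption severalfold.

The evidence for this pattern is narrow, and the role of vitamins is inferred from timing. Let your own plots locate the transition and your controls test its cause.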